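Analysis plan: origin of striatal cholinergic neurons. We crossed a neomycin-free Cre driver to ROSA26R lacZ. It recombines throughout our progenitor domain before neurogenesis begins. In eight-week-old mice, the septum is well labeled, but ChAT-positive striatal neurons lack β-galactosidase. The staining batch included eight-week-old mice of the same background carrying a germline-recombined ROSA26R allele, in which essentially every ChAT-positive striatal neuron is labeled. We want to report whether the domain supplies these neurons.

Score the existing sections for β-galactosidase and ChAT together, and proceed with this single reporter. For each animal, divide double-positive cells by all ChAT-positive cells at matched striatal levels to obtain the labeled share of that subtype.

A blank can mislead when Cre acts weakly or too late, or when recombined neurons fail to show the reporter. Qualitative evidence suggests that ROSA26R misses some neurons in Fgf8-CreER and Fgf17-CreER lineages. Findings vary between labs, so detection needs checking in the cell type and at the age being scored.

Our material already supplies that check. The germline-recombined mice show that the activated allele is detectable in striatal cholinergic neurons at eight weeks with our staining. Recombination also covers the domain before it makes neurons. A second cross to a neuronal reporter is therefore unnecessary.

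If full scoring confirms the initial observation, we will report that no contribution to striatal cholinergic neurons was detected, specify the driver, reporter and age, and show the control alongside.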